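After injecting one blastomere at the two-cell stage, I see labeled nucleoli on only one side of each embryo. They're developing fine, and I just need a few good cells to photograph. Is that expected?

Yes, that's expected. The first cleavage usually separates the future left and right sides, and injected mRNA or protein stays in the descendants of the cell you injected. The unlabeled half gives you a handy control for autofluorescence.

For the photographs, assuming these are Xenopus:

1. Pick a few embryos with moderate signal, since very bright cells can have distorted nucleoli. Late neurula to tailbud stages work well, and the thin tail fin of a young tadpole is clearer still if the label lasts.
2. Mount them labeled side toward the objective in 0.1x MMR, using a glass-bottomed dish or a coverslip on grease spacers. Add about 0.02% buffered tricaine if they twitch.
3. Find lightly pigmented surface epidermal cells at low power, then take short confocal stacks at 40x to 63x in roughly 0.5 micron steps, without saturating the nucleoli. Deeper cells are obscured by yolk.
4. Take one image of the unlabeled side with identical settings.

One or two nucleoli per nucleus is normal, and dividing cells temporarily lose them. If you ever want both sides labeled, inject both blastomeres, but these embryos already have what you need.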